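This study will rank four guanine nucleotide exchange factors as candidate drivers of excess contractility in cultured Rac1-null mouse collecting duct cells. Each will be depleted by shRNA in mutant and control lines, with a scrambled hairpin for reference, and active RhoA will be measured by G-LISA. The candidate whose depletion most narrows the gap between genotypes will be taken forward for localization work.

Ranking requires a gap to narrow. These mutants show normal RhoA activity in asynchronous lysates, despite high phospho-myosin, but elevated activity after RO-3306 arrest in G2. Untreated cultures alone could therefore make every candidate seem irrelevant.

Each line will be assayed in G2 (2 µM RO-3306, 20 hours, lysed without release), at G1/S (two 18-hour blocks in 2 mM thymidine, 9 hours apart) and unsynchronized. We will calculate mutant minus control for each hairpin within each condition. Candidates will be ranked by how far they reduce the G2-arrest difference relative to scrambled.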